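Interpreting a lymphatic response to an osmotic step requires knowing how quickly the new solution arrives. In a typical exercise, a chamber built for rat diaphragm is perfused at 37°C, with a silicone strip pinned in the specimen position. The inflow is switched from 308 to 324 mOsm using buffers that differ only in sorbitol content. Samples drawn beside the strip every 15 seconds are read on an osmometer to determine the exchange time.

Plot the fraction exchanged, (reading − 308)/16, against time, and report when it reaches 0.9. Use measured endpoints if they differ from the nominal ones, and average repeated switches because the step is small. Sorbitol confounds osmotic experiments on living diaphragm lymphatics because it slows their contractions in its own right. This chamber holds silicone, however, and the osmometer simply responds to dissolved particles. There is no contractile activity to disturb, so the sorbitol buffers are suitable as prepared and the curve can be read directly as solution exchange.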